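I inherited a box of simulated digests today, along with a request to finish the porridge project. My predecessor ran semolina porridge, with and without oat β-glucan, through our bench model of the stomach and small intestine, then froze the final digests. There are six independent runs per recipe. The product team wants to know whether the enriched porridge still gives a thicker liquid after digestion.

The natural first move is to thaw, spin and measure. But if both recipes came out thin, I might blame digestion for something the freezer did. Frozen storage can mask nearly all the viscosity from β-glucan, probably because it forms aggregates that survive thawing.

So after spinning at 12,000 × g for 10 minutes, I'll take two aliquots of each supernatant. One stays unheated. The other gets sealed, held at 80°C for 10 minutes, mixed and cooled. I'll run both at 20°C and 129 s⁻¹ and report them side by side.

The plain porridge needs identical handling, since heat can thicken control digests too. My answer will be heated enriched minus heated plain.

I don't know how well this carries over to simulated digests, so I'll make a few new ones and read them fresh, thawed, and thawed then heated. Dividing each stored value by its fresh value estimates recovery. With starch around, I'll also add lichenase to a heated, cooled aliquot. A drop toward the plain recipe would point to β-glucan.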